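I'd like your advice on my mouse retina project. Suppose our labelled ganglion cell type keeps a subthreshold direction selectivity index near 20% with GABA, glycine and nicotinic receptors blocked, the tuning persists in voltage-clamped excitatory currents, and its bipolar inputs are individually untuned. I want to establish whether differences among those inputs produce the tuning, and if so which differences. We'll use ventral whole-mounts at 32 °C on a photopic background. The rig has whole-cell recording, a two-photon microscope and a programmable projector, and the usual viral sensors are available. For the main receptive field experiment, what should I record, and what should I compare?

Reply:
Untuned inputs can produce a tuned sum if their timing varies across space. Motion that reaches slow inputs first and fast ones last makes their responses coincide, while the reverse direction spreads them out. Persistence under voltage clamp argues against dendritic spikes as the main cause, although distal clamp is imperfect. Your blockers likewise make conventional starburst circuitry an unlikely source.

Must a timing difference during motion come from kinetics, though? A wide receptive field meets a moving bar earlier and stays driven longer than a narrow one, even when their flash responses match. Elongation along the motion axis does the same, and a surround can shift the peak. Each input could be untuned and equally fast while a gradient in these properties tunes the sum. A somatic map pools overlapping inputs at every bar position, so it risks showing no tilt and hiding the cause.

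I would therefore make individual inputs the main experiment. Express iGluSnFR in the labelled type and, under the same blockade, map small dendritic sites with fine bar noise at several orientations. Keep regions small, since merging terminals inflates their apparent width. Compare centre size, orientation, surround, amplitude and kinetics against position along the cell's preferred axis. Then sum the fitted inputs to predict its excitatory currents during motion at several speeds, and equalise one property at a time to see which removes the tuning.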